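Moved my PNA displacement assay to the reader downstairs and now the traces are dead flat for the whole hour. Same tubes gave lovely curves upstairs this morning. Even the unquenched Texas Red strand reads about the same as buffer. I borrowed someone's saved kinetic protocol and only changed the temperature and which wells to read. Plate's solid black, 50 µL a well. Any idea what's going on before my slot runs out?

My best bet is that the borrowed protocol is still set for someone else's dye. Your unquenched strand should be bright whatever the reaction is doing, so look at the reader settings first. Set fluorescence intensity mode with excitation around 580 nm and emission around 620 nm, using bandwidths of 15 to 20 nm or less. On a filter instrument, check that the Texas Red filters and matching dichroic are actually fitted.

While you're there, make sure it reads from the top, because bottom reading through a solid black plate gives exactly this result. Next, check for a low fixed gain. Set it so the unquenched well gives about 70 to 80% of full scale, and keep it fixed for the run. Confirm the plate type and well positions, and optimise the read height, as 50 µL is shallow in a standard 96-well plate.

Test with single endpoint reads of just the unquenched strand and buffer, which takes seconds. If they still match, put 100 µL of the control in a fresh well, then try the plate upstairs. A bright signal there means you should finish upstairs and report the downstairs reader.

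Once you have signal, save your own copy of the protocol and start fresh reactions, adding target last. The existing wells have probably been reacting all along and may already have plateaued.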